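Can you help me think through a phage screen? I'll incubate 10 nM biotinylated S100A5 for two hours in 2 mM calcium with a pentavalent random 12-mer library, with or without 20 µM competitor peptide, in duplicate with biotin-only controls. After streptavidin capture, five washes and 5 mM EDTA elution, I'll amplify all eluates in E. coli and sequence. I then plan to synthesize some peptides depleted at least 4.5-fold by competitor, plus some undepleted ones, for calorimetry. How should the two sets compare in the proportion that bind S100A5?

During incubation, calcium holds S100A5's hydrophobic cleft open. A phage binding there faces competitor in roughly 2,000-fold excess over protein, while a phage sticking to beads or streptavidin is indifferent to it. During washing, S100A5 remains open provided the buffer contains calcium. EDTA then closes the cleft and releases the phage. Depletion therefore records competition while the protein was in the relevant state.

One risk is that each phage carries five peptide copies and can rebind neighbouring proteins on a bead, surviving washes despite weak individual contacts. The free peptide loses that advantage. Some depleted peptides may consequently bind too weakly for calorimetry, but most would have to do so to erase the contrast, which is unlikely for a cleft that readily binds short peptides at micromolar concentrations.

After elution, clones compete for growth in E. coli. A given clone carries the same growth advantage in both arms, so this largely cancels. Random losses of rare clones can mimic depletion, but are unlikely to produce a repeated 4.5-fold change in well-counted sequences.

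The depleted set should therefore contain a clearly higher proportion of binders, probably a majority, with few among the undepleted set. Some undepleted peptides may still bind, because they use another site or were only partly competed, and a few depleted ones will give no measurable heat. Candidates should be soluble, well counted in both duplicates and scarce in the biotin-only controls, with calorimetry run in calcium.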